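It is easy to conclude that bafilomycin has cleared senescent cells from a culture, because their usual enzyme stain can be almost blank a week later. The cells remain, enlarged and carrying arrest markers. The drug has probably disabled the enzyme that develops the color.

Conversely, bright calcein staining in gut organoids suggests weak dye export. Yet organoids from microbially colonized animals may be brighter simply because they make more of the enzymes that activate the dye. In both examples, a change in detection passes for a change in the biology of interest.

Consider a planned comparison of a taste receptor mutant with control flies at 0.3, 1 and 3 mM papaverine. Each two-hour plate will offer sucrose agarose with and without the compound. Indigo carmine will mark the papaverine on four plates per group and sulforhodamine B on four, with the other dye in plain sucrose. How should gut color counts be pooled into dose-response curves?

Pooling assumes that the treatment leaves its indicator alone, yet here they are mixed together. Wherever an indicator is weakened, missing signal is mistaken for missing activity. Indigo carmine is the counterpart of the senescence stain: it loses visibility over time in papaverine food, through an unidentified mechanism. Papaverine feeders can then appear empty and mixed feeders red. Pooled curves would overstate avoidance, and a mutant that eats papaverine freely could appear still to taste it.

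The dose dependence is unknown, so calculation cannot repair this. Prepare all eight plates with sulforhodamine B (0.5 mg/mL) in the papaverine food and indigo carmine (0.25 mg/mL) in plain sucrose, and test each genotype's dye preference separately. For plates with at least 50% colored flies, average (red − blue)/(red + blue + purple) at each dose, reporting participation alongside.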